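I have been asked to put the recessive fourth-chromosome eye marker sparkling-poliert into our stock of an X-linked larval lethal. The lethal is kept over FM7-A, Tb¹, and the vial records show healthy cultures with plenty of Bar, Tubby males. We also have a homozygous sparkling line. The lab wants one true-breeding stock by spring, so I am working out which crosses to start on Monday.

Can my final fathers exist? FM7-A is an X;4 translocation, with its essential X tip and rDNA on an unmarked fourth, Ts(4). A balancer male with two sparkling fourths would lack Ts(4) and die. His non-balancer brothers die of our lethal, so sibling crosses will neither give Mendelian ratios nor fix the marker. I will first move the lethal over fluorescent FM7c, keeping non-Tubby daughters. Then I will cross in sparkling and select homozygotes of both sexes, which also clears any lingering Ts(4).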